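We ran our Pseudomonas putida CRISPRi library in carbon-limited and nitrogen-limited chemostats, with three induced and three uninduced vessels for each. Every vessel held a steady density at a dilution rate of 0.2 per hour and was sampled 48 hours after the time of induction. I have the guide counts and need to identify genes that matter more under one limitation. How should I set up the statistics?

Fit the raw counts in DESeq2 with `~ limitation * induction`, after removing guides poorly covered without inducer. Extra alignment becomes relevant when screens span unequal numbers of generations, because depletion may accumulate nonlinearly. In a steady chemostat, growth rate equals dilution rate, so all your vessels completed 0.2 × 48 / ln 2, or about 14, generations. Their fold changes can be compared directly. Test the interaction with `lfcThreshold=1` and adjusted P below 0.05, look for agreement among each gene's guides, and confirm the best candidates as individual strains.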